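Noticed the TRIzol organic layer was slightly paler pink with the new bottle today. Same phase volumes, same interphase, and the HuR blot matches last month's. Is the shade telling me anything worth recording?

No, the shade isn't telling me anything about the samples. The pink is a dye added to make the phases easy to see, and a slight difference between bottles is most likely lot variation. The phase volumes, interphase and HuR blot are the readouts that matter, and all three are unchanged. I'll note the new lot number and opening date and carry on as usual.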